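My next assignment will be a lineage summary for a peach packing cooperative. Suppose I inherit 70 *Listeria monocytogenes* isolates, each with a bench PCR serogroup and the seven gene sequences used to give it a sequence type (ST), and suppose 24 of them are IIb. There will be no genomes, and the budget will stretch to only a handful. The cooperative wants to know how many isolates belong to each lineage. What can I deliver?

Entering all 24 as lineage I could inflate that lineage at the expense of lineage III. ORF2819, which produces the IIb call, is not exclusive to lineage I: ST1512 types as IIb from its genome yet belongs to lineage III. In apple packinghouses most IIb clones really are lineage I. Our PCR targets the same marker, so similar exceptions might turn up among these peach isolates, and a repeat PCR would not reveal them.

First, I will record the marker patterns without turning them into antigenic serotypes, and mark the IIb lineages as unconfirmed.

Second, I will group the 24 by ST and pick one isolate of each.

Third, I need to see whether seven genes are up to the job. I will concatenate the seven sequences for the public ST1512 and for references from all four lineages, then build a tree. If ST1512 falls within lineage III, that tree is worth trying on my representatives.

Fourth, if the control lands elsewhere or a representative has weak support, I will spend the sequencing money. A neighbor-joining tree of core-genome allele differences, with the same references, will then decide lineage over any serogroup.

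If money runs short, it may help to start with novel STs and singletons, which differ from every known ST at two or more loci. An ST sharing six alleles with a member of a clonal complex joins that complex. Being new does not make an ST lineage III.

Before placement, I can safely write, "Twenty-four isolates were serogroup IIb by PCR and are provisionally assigned to lineage I." Calling them confirmed would go too far, and so would claiming that PCR misclassifies isolates at this cooperative. I will check one isolate per IIb ST and report placed and provisional counts separately.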